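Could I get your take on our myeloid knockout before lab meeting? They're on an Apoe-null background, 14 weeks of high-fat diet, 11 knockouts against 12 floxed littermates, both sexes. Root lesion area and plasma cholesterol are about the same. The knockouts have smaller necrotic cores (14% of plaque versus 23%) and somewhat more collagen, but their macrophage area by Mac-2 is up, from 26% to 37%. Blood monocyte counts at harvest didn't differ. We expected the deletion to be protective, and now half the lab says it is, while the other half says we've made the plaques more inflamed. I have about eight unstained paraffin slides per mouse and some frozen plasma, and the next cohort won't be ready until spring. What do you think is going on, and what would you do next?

The smaller cores and extra collagen lean towards more stable plaques, and you may not have more macrophages at all. Mac-2 (galectin-3) labels only some plaque macrophages, and that share tends to be higher in less advanced, more stable lesions. Your knockouts could have the same number, or fewer, with more of them staining.

If the increase is real, my best bet is that knockout macrophages are surviving longer, or being cleared more efficiently when they die, so plaque that would have become necrotic remains cellular. Necrotic core falls by 9 percentage points and Mac-2 rises by 11, leaving their sum almost unchanged at 49% versus 51%. Increased recruitment or local proliferation is still possible, since normal blood counts exclude neither. Your deletion could also alter expression of the marker directly.

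Before lab meeting, use your existing images to plot absolute Mac-2 and necrotic areas per mouse, split by sex. Check that the sum holds in individual animals and that acellular Mac-2 staining was excluded. Measure cap thickness on the collagen images too, all blinded.

I'd then co-stain two slides for CD68, Mac-2, smooth muscle actin and nuclei. Compare total CD68 and, separately, the fraction of CD68-positive cells with Mac-2 across the whole plaque. A higher fraction with flat or lower CD68 points to a phenotype change, while higher CD68 supports more macrophages. Actin shows the cap and flags some of the smooth muscle derived cells that both markers can label.

Spend two slides on TUNEL with CD68, counting total apoptotic cells and the ratio of free to macrophage-associated ones. A lower ratio favours better efferocytosis, while fewer dying cells with an unchanged ratio favours survival. Use one for Ki67 with CD68, and one for IL-1 beta. Keep two in reserve, and optimise on spare tissue. Run serum amyloid A or a small cytokine panel on the plasma, remembering that this reflects systemic inflammation.

More IL-1 beta per CD68 area together with thinner caps would move me towards the inflamed interpretation. While you wait for spring, marrow macrophages from spare breeders would let you test apoptosis, efferocytosis and cytokine release directly, leaving monocyte recruitment for the new cohort. For now, I'd present it as smaller necrotic cores and more Mac-2-positive area at unchanged lesion size, with total macrophage content still undetermined.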